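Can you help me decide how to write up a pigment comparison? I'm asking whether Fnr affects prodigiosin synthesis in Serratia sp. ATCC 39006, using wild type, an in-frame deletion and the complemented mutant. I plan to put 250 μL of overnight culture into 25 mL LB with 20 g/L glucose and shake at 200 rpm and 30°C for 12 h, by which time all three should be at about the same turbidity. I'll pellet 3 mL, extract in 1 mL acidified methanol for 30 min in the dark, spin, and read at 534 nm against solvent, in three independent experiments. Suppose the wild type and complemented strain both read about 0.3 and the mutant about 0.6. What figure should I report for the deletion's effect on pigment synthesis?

Report about a twofold increase in prodigiosin in the deletion mutant, or roughly 200% of wild type, with complementation restoring the wild-type level.

A denser culture could give more pigment without making more per cell, but your strains are harvested at similar turbidity and extracted identically, so 0.6 divided by 0.3 is a fair comparison. Both readings are also comfortably within the usual linear range. Record the harvest densities, present A534 per OD600 unit, and give the mean fold change and standard deviation from the three experiments. Restoration by complementation ties the effect to fnr, supporting the conclusion that Fnr reduces prodigiosin production, directly or indirectly, under these conditions.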